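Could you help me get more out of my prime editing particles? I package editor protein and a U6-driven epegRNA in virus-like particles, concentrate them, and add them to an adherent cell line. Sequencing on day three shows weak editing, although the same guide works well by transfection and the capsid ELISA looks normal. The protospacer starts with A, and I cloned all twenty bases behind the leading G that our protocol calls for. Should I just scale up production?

Adding that G is customary for U6, but it lengthens your spacer to 21 nucleotides, which can make particles around three to five times less effective. It probably impairs loading of an already scarce guide. Transfection can conceal this by continually replenishing both components, so address the spacer before scaling up.

1. Reclone it as the native 20-mer starting with A. If you can, make another 20-mer with that A changed to G. Inspect the finished plasmids for any G contributed by the backbone or overhang.
2. Prepare and concentrate these alongside your current construct. Only a few targets support this advice, and the gain depends on sequence, so you need your own comparison.
3. Titrate matched particle amounts in replicate and sequence after about three days. Score correct, indel-free reads as a fraction of all aligned reads, and choose using doses below the plateau.
4. If editing stays low, transfect recipients with guide plasmid or editor plasmid one day before treatment. Rescue by guide alone points to inadequate guide supply.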